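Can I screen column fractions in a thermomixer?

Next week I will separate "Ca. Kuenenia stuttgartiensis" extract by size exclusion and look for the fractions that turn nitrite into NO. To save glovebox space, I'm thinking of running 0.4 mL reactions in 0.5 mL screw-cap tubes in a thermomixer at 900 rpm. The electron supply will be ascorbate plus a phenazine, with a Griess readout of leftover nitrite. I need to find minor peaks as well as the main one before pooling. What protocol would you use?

Use much larger containers and keep them still. Kuenenia preparations are more active with a big headspace, likely through removal of inhibitory NO, and your tubes would have very little. Mixing is a poor substitute, because shaking actually lowers activity in sealed-vial assays of this material. Minor peaks are what you would miss first.

1. Make up anoxic reagents to give final concentrations of 200 mM phosphate at pH 6.2, 1 mM ascorbate and 0.2 mM phenazine ethosulfate.
2. Use 20 mL vials with a final reaction volume of 0.3 mL, of which 50 µL is column fraction.
3. Prepare blanks with column buffer in place of the fraction. Include crude extract at 20 µg of protein per mL as a positive control. Left standing, it holds its rate for four hours.
4. Add nitrite to 0.5 mM and seal immediately. Gas-tight vials can then leave the glovebox, which solves your space problem.
5. Incubate at 30 °C, away from light and without agitation, for two to four hours. Favour four for weak fractions.
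6. Dilute samples into the range of your Griess assay, and read them against standards in the same reagent mixture.
7. Subtract each sample's remaining nitrite concentration from the blank's, multiply by the reaction volume and divide by time. Plot that rate against elution volume.

I wouldn't promise the same behaviour with every tube and mixer, or once the enzyme is pure. Should you want mixing later, take one enzyme batch and set up mixed and unmixed triplicates with equal headspace, temperature and anoxic handling, plus enzyme-free blanks for both. Read nitrite loss at two and four hours, and switch only if mixing improves the corrected rate by distinctly more than the replicates differ.

For next week's column, choose your pools from the standing 20 mL vials.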